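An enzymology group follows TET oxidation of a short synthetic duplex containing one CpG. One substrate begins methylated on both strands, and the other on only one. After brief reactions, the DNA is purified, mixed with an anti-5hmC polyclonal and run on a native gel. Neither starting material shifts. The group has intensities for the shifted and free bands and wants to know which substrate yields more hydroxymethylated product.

A molecule shifts only if the antibody recognizes it. Let p(d) be the fraction of molecules with CpG dyad d, and b(d) the probability that this dyad shifts. Then

F = shifted/(shifted + free) = Σ p(d)b(d).

Early in the reaction, the fully methylated substrate gives mainly hmC/mC and the hemimethylated substrate gives hmC/C. With negligible substrate binding,

F(full)/F(hemi) = [p(hmC/mC)/p(hmC/C)] × [b(hmC/mC)/b(hmC/C)].

Reading this as a yield ratio sets the last factor to one. Yet an antibody can bind hmC/mC and hmC/hmC well while b(hmC/C) remains near zero, even with abundant antibody. Equal yields then look very unequal. Knowing that b(mC/mC) is negligible places no constraint on that factor.

The effect is sparsely documented and unexplained, so b must be measured. Titrate your lot against pure hmC/mC, hmC/C, hmC/hmC, mC/mC and C/C versions of the substrate, annealed with excess unlabelled strand. Each standard's F is its b. At matching conditions, estimate early yield as p = F/b. If b(hmC/C) is tiny, division is unreliable, so measure hmC on fully denatured products instead.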